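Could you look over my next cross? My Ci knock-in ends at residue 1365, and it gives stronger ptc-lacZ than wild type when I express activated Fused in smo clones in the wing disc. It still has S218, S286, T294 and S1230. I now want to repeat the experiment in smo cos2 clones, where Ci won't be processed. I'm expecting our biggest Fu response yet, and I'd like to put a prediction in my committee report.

Predict no rise, and probably a fall, because your truncation removes S1382. Without Cos2, Fu strongly stimulates intact Ci but often inhibits variants missing a site cluster, even hyperactive ones that retain other sites.

Compare smo and smo cos2 clones, each with and without Fu, alongside dose-matched wild-type Ci. Divide clone ptc-lacZ by same-experiment wild-type border intensity, then test the with-Fu minus without-Fu difference two-sided. Wild type should roughly double without Cos2, confirming that the kinase works. Evidence for this reversal is limited, so check the attribution with an S1382 point mutant.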